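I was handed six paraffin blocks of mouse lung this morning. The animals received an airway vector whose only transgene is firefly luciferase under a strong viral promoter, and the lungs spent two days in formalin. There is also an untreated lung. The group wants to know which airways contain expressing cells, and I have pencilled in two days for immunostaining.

A quick image of unstained sections would make every airway look negative. Dewaxing, rehydrating and mounting in DAPI is a sensible first look for abundant TagGFP2 or mScarlet, which can still glow after embedding, although labs differ and I would check against a stained neighboring section. These mice received only luciferase, however. It makes light by acting on a substrate, so there is no reporter fluorescence to preserve. I will keep my two days and run the usual retrieval and anti-luciferase stain, with the untreated lung alongside.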